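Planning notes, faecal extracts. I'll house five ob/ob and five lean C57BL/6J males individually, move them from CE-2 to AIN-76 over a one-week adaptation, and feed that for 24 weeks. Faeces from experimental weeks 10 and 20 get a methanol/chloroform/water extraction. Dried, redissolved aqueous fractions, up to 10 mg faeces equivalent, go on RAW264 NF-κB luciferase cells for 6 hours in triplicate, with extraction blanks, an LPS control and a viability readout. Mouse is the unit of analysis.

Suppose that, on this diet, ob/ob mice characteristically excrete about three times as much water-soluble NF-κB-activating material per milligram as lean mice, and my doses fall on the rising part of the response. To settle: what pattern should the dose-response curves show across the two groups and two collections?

The reporter makes luciferase in response to NF-κB activation, so light output rises with the amount of activator in the well until the response saturates. Because doses are expressed as faeces equivalents, an extract with three times as much activator per milligram should behave like a threefold larger dose of lean extract.

Could the change from CE-2 still be affecting the samples? Chow residues clear the mouse gut in a day or two, and the main microbial and metabolic adjustment takes days to a few weeks. My first collection is ten weeks in, and both groups change diet together, so the transition is not a credible source of a group difference at either collection.

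The ob/ob curve should therefore lie to the left of the lean curve by about threefold, or roughly half a log unit, at both week 10 and week 20. For example, 1 mg equivalent of ob/ob extract should give about the same signal as 3 mg of lean extract. At matched doses on the rising part, ob/ob will give more light, although not necessarily three times as much, since that depends on the slope and baseline. Blanks should stay near baseline and LPS should respond strongly.

I'll average the triplicates, fit a curve for each mouse, and compare the doses giving equal responses, with five mice per group. I expect similar separation at the two collections.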